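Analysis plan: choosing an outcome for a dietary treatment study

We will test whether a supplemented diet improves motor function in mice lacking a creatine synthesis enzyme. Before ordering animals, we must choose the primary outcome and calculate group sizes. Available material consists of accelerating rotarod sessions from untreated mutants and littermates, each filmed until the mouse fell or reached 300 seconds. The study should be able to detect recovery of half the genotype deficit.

We will first locate the deficit. Each video will be scored for total time, passive rotation count and walking time, which ends at the first full clinging revolution or, without one, when the trial ends. Subtracting walking from total time gives remaining time.

Group sizes will use half the genotype gap and the between-animal variability in the phase where genotypes diverge. If that is remaining time, stopping trials at the first rotation would discard the treatment target, and fall times alone could misrepresent better holding on as restored coordination. Treatment trials will therefore retain all three measurements.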